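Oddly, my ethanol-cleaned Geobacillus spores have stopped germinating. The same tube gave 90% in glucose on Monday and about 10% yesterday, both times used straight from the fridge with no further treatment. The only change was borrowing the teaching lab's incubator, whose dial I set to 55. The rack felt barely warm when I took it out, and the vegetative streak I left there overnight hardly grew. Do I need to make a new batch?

Probably not. The incubator is almost certainly running cold. A rack at 55 °C feels hot, and the poor streak points the same way, since Geobacillus both grows and germinates poorly at lukewarm temperatures. Monday's 90% shows that the spores came through the ethanol fine.

Repeat the assay with the same tube in your original incubator, or a water bath or heat block checked at 55 °C with a thermometer. Prewarm the glucose solution, include a no-glucose control and keep Monday's timing. If you get about 90% again, carry on with this batch. A bath or block is the better choice anyway, as tubes warm much faster than in air.

If you need the teaching incubator again, leave a thermometer in a beaker of water on the shelf for a couple of hours first. It may not reach 55 °C, or a separate safety thermostat may be set near 37 °C, so ask whoever looks after it.

Should germination stay low at a verified temperature, try fresh glucose solution and look at the stock under phase contrast. I'd only make new spores if the stock has turned largely phase-dark or that repeat also fails.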